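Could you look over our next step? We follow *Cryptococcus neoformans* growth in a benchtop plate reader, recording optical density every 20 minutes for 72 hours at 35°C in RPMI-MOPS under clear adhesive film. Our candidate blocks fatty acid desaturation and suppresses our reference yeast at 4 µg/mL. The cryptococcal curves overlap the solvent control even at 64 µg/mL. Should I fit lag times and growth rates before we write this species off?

Curves recorded without a CO2 supply can miss inhibition that appears at the roughly 5% CO2 of host tissue, where cryptococcal membranes are different. No curve fitting can recover a condition you never tested, so I would do this first.

1. Split one inoculum between two identical dilution plates, free of serum and Tween 80. Include solvent controls and fluconazole, and replace the film with gas-permeable membranes.
2. Run one plate in air and one in 5% CO2, keeping your temperature and duration. If the reader lacks gas control, use two incubators at 35°C and take endpoint readings.
3. Verify that the pH held and that untreated cells grew adequately in each atmosphere. Find the lowest fully inhibitory concentration on each plate, confirming it by eye.
4. Divide the air value by the CO2 value, looking for a repeatable ratio of at least four. Continued growth at 64 µg/mL in air makes that ratio a minimum.

Continue if inhibition in CO2 comes near 4 µg/mL, and shelve the species if both plates remain negative. Few compounds have been examined this way, so a shift is not guaranteed.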